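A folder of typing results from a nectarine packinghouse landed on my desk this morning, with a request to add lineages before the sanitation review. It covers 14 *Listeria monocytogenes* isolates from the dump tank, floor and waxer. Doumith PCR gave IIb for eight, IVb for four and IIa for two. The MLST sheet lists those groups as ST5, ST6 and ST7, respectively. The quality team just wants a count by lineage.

Is there any reason not to read these serogroups in the ordinary way? The case that would worry me is a IIb isolate with an unfamiliar genotype. Lineage III can be well represented in fruit packing environments, and some of it carries ORF2819, which produces the IIb pattern. With a new ST two or more loci from everything known, I would need a tree containing references from all four lineages before committing myself.

Here, though, the IIb isolates are all ST5, a long-established lineage I type. ST6 is also known to be lineage I, and ST7 is lineage II. Their ancestry has already been worked out, and each agrees with its PCR result. Finding them around nectarines doesn't change that. A fresh tree or genome sequencing would add nothing to the count I've been asked for.

I'll use the usual reading, with IIb and IVb as lineage I and IIa as lineage II. The team gets twelve lineage I isolates and two lineage II isolates, and I can send that today.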